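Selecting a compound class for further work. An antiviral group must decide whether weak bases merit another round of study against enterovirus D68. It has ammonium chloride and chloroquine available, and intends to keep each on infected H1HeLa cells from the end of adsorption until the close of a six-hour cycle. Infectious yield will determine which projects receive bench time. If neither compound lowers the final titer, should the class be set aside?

Such a result is too narrow to dismiss the class. Both compounds give a short delay and normal final titers under continuous treatment in this system. Yet 20 mM ammonium chloride, first introduced three hours after adsorption, sharply lowers titer and reduces viral RNA. A selection based on continuous exposure would discard a compound that can strongly inhibit the virus. Whether chloroquine also inhibits when introduced mid-cycle is not established, so it needs its own comparison.

For each compound, infect parallel cultures at high multiplicity. Start one dose immediately after adsorption in one set, and start that same dose at three hours in another. Three hours is the center of the exponential rise, which spans roughly hours two to four. Maintain treatment until a common harvest at six hours, and compare each titer with that of drug-free cultures given the same medium changes.

A greater reduction with the later start identifies a drug-sensitive window, though it does not show that raised pH is responsible. Allocate bench time after seeing both schedules, and count inhibition on either as evidence of activity in this assay.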